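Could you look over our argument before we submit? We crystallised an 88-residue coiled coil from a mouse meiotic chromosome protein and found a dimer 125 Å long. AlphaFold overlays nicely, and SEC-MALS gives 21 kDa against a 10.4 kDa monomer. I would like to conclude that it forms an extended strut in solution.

Collect size-exclusion-coupled X-ray scattering (SEC-SAXS) on the wild type first. Your chains could double back into a four-helix dimer that still weighs 21 kDa, with AlphaFold and the lattice both favouring a competing packing.

Read the length from where the distance distribution ends. Get the cross-sectional radius from the intensity curve using ln[qI(q)] = constant − q²Rc²/2, keeping qRc below 1.3. Your strut predicts roughly 130 Å and an Rc of 8–9 Å. Around 65 Å and 10–14 Å would indicate hairpins. Until then, claim only that the prediction resembles the crystal.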